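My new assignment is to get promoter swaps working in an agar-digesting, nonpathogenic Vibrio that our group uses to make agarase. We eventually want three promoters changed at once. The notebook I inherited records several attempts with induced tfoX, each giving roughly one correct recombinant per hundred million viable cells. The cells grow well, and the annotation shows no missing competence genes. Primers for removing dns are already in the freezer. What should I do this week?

I should add qstR to the tfoX plasmid and test that before touching those primers. TfoX only replaces the chitin cue. Bringing DNA in and integrating it also takes QstR, which often relies on quorum signaling that I know nothing about in this strain. Sparing the donor from Dns may achieve little if the cells can hardly import it. Those occasional correct colonies are encouraging, because they show a working pathway.

First I'll make a single inducible operon, with tfoX ahead of qstR. I can borrow the genes from V. natriegens, but I need both, as qstR by itself gives hardly any transformants.

Then I'll set up empty vector, tfoX and the pair in replicate, in our producer and in a dependable transformer. Every reaction gets 300 ng of donor with that strain's own 3 kb flanks. My readout is resistant colonies over viable cells, plotted on a log axis. Blank plates go down as below 1/N, where N is the number of viable cells screened.

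A big jump in the producer would point to a QstR shortage, and a flat response in the control would be unsurprising. I won't promise anyone a jump, since the precedent is slim.

If numbers stay poor, I'll look at a LuxR-responsive fluorescent reporter in dense culture. A faint signal would justify trying a luxO deletion, while a normal one would rule that out. That fix is also uncertain and changes many genes, so I'd retest growth and agarase output along with transformation.

Failing that, I'll measure competence RNA with and without induction, since annotation says nothing about expression. Mostly silent genes would send me to a different host. Normal induction would send me to check donor breakdown and thaw the dns primers.

Whichever condition wins, I'll count how often an unmarked promoter swap accompanies the marker before attempting three together.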